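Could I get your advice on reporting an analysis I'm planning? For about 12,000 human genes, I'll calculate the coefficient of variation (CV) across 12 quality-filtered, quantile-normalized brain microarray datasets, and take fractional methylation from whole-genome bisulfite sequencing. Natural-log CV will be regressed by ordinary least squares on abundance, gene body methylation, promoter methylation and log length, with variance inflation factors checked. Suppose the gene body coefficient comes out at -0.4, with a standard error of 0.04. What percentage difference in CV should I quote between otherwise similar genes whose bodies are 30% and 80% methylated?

Let's start with the units. Methylation is fractional, so going from 30% to 80% is a step of 0.5. We multiply by -0.4 to get a difference of -0.20 in log CV, then exponentiate to get a CV ratio of 0.82. The 95% interval for the coefficient is about -0.48 to -0.32, which gives ratios of 0.79 to 0.85.

Could we just be seeing dim genes measured noisily? That would be serious without abundance in the model, but we have adjusted for it. Leftover curvature would have to be substantial and track methylation to move the estimate much, and nothing here suggests that. We might also worry that twelve datasets give imprecise CVs, but random error in the outcome mainly widens the standard error, which already reflects it.

So we quote a CV about 18% lower (95% confidence interval roughly 15% to 21%) for genes with 80% body methylation than for those with 30%, at the same abundance, promoter methylation and length. We describe that as an association with variability across these brain datasets, and use the exponentiated 18% instead of the 20% shortcut.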